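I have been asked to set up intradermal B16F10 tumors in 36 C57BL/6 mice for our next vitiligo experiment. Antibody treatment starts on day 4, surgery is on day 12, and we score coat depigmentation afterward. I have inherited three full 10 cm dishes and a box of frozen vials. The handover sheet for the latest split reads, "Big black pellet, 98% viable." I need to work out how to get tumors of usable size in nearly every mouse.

That black pellet changes my schedule, because I need to thaw a new vial. B16F10 cells that have been crowded darken, become dendritic and form tumors poorly, probably through a shift toward slower, differentiated growth. They still exclude trypan blue, so 98% cannot clear them. I would risk small or absent tumors and weaker vitiligo.

Most of my effort belongs in the culture. I will use DMEM with 10% serum, make the first split at 50–60% confluence, and passage three to five times. No dish may reach 80%, roughly 6 × 10^6 cells. A seeding of 1.5 × 10^6 can get there in a day, so I will measure how fast mine grow. At each spin I want a gray or white pellet, and a black one means starting again. I will also watch for dark medium and branching cells.

At 2 × 10^5 viable cells each, 36 mice need 7.2 × 10^6. Four dishes harvested at 4 × 10^6 will cover that with spare.

The mice must be seven to nine weeks old. After shaving, I will leave out any with gray or black skin, since growing hair thickens it and encourages leaks. I will require at least 95% viability, hold the cells on ice and finish within an hour. If a bleb does not follow the skin when I tug, I went too deep.

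On day 4, I expect mostly 2–4 mm tumors, with over 90% of mice above 2 mm. Otherwise I will revisit pellet color, density, counts, viability and depth. I am recording now that tumors under 2 mm get excluded before antibody assignment, as they seldom pass 5 mm by surgery. Group sizes must allow for about 5–15 mm on day 12.

The color evidence comes from one laboratory and does not prove that melanin is responsible, so I will log pellet shade beside our tumor sizes.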